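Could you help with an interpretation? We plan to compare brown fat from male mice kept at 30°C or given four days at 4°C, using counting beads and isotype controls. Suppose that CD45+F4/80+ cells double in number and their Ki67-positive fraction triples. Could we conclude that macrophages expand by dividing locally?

Both measurements take their cell identity from a single staining rule. In a new tissue state, such rules can admit other populations, whose traits are then misattributed. Helper T cells bearing CD25 and CD127 are mostly conventional in blood, yet in breast tumours they can resemble regulatory cells, possibly through conversion.

Your gate includes monocyte-derived dendritic cells, which expand in the cold. Expression data suggest that dendritic cells supply most of the cycling, while macrophages are probably recruited. Isotypes won't expose this, since the staining is real.

So your two increases could come from different cells. Report increased cycling among "F4/80+ myeloid cells", naming dendritic cells as likely contributors. To claim more, exclude eosinophils and monocytes, separate CD64+MerTK+ macrophages from the remaining CD11c+MHCII+ dendritic cells, and show that cycling rises in the macrophages themselves.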